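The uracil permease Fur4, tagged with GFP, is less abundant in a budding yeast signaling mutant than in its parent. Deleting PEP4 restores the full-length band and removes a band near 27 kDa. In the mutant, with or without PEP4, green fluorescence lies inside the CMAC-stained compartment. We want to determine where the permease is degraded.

Most people would infer vacuolar degradation from the rescue, and here they would be right. Steady-state abundance equals synthesis rate divided by the loss rate constant. Deleting PEP4 could lower that constant by stopping digestion after delivery, or possibly by changing signals that trigger destruction elsewhere. Both raise abundance, so rescue is ambiguous when the protein is cytoplasmic or unlocated. Only the first predicts luminal accumulation with Pep4-dependent release of GFP. This membrane cargo is visibly inside the vacuole, and its 27 kDa fragment requires Pep4. We therefore report vacuolar degradation.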